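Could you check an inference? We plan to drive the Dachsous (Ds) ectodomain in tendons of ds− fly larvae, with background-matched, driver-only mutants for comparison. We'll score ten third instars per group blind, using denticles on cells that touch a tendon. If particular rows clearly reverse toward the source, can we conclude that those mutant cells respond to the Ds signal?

You are comparing expression with none, which can make a general disturbance look specific. In yeast with disrupted sphingolipid synthesis, for example, α-synuclein forms seemingly distinctive spots, but so does an inert protein anchored to membranes.

To mislead you, though, the readout must be one that appears without signalling. That is true of weak shifts two cells from the tendons, which persist in larvae lacking Ds's partner Fat and so inflate range estimates. Your cells touch the source, and adjacent rows show no clear repolarisation without Fat.

So yes, clear reversal would support a response in those immediate neighbours. Run your two genotypes, and report the difference for each row across larvae.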